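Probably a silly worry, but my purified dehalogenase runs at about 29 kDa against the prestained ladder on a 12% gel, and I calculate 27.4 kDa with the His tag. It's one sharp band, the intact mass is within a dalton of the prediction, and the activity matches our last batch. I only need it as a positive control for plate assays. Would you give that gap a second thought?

No, I wouldn't. A gap of 1.6 kDa is about 6%, well within normal error for SDS-PAGE. Prestained markers give only approximate sizes, and His-tagged proteins often run slightly high.

The intact mass is much stronger evidence, and with one sharp band and matching activity, you have everything you need for a positive control.

Go ahead and use it. Note that it runs at about 29 kDa with that ladder, and freeze it in single-use aliquots so the control stays consistent from plate to plate.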